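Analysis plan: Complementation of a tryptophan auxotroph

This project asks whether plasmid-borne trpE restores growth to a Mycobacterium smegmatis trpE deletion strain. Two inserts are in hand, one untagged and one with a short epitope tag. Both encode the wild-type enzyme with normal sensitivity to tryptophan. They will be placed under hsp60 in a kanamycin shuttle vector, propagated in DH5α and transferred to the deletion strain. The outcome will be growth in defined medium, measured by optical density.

Construction will follow the standard E. coli route. That route can fail when hsp60 drives a feedback-resistant TrpE, probably because unchecked activity harms the host, and such ligations are better delivered directly to mycobacteria. Both of our enzymes retain feedback inhibition, so that reason for bypassing DH5α is absent.

We will ligate directionally, transform DH5α and select on kanamycin alongside a vector-only ligation. Colonies will be screened by junction PCR. Minipreps from positives will be digested and sequenced through the promoter and full insert. If clones are lacking, we will examine the ligation and the competence of the cells first.

Verified plasmids and empty vector will then be electroporated into the deletion strain, with tryptophan supplied during recovery and selection. Three independent transformants per plasmid will be washed and grown with and without tryptophan, together with the parental strain.

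Growth rate will be the slope of the natural logarithm of optical density against time during exponential growth. A construct will count as complementing if it supports growth without tryptophan while empty vector does not.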